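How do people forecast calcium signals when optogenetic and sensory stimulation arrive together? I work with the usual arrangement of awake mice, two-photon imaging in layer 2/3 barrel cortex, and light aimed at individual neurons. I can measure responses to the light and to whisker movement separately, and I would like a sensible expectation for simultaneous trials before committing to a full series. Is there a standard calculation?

The calculation depends on how well the whiskers drive each neuron. Well-driven cells that favour the contralateral side respond at about the sum of their separate responses. Untuned and ipsilateral-favouring cells come in roughly 0.1 ΔF/F under it. It is tempting to mark everything down because touch engages inhibition, but for the first group that whole markdown becomes error.

Start by labelling cells on an independent block of trials. An ROC analysis of one side against the other gives preference. A second, of stimulus against blank, gives responsiveness once you rescale its area as 2 × AUC − 1. High scorers should lose little, while those around or below zero should lose substantially.

Next, average the photostimulation response P and sensory response S within each class. Use P + S for the driven contralateral class and P + S − 0.1 elsewhere. As an illustration, with P = 0.32, driven cells with S = 0.18 should give 0.50, whereas unresponsive cells should slip to 0.22.

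Then measure your own deficit. Interleave both single conditions with combined and blank trials, and take D = P + S − C for every class and session, where C is the combined response. For sample size, provisionally allow a standard deviation near 0.1 between target groups, and try a smaller deficit too. Cells responding strongly to both inputs are scarce, so even a handpicked ensemble needs splitting before averaging.

Finally, make two plots. D against responsiveness should descend towards zero. Session values of C − P against the sensory response of responsive, untargeted cells should slope downwards. Bear in mind that the light also suppresses those neighbours somewhat.

Support for these numbers is limited to a narrow set of conditions, so recalibrate for your indicator, power and timing, or if network responses are weak. Fluorescence that adds does not show that spikes add, or that tuned cells escape inhibition altogether.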